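Someone tracking cell clones by their vector integration sites would naturally assume that demanding a close match to the reference genome removes only bad reads. Yet one clone's reads share a flanking sequence and can fail together, possibly because it differs from the reference. A dominant clone then vanishes.

Likewise, a curator restricting gene function labels to plants might delete every "non-plant" term with its descendants. Some broad terms were defined around animals but have descendants used for plant genes, so real root biology disappears. Both filters demand something that a whole class of true cases lacks.

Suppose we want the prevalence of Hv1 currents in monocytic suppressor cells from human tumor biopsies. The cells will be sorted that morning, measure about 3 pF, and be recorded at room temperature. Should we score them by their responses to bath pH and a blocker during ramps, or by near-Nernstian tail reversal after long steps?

Here the reversal requirement is the filter, and cells with little current are the class at risk. In the mouse counterparts, currents often stay below 100 pA, and leak pulls their apparent reversal toward zero. Human cells may behave similarly, in which case prevalence would be underestimated. Merely loosening the tolerance would not make such tails informative, so different evidence is needed.

Choose ramps. With pH 6.2 inside and 7.4 outside, sweep from −60 to +150 mV over two seconds. Subtract each sweep's leak line, fitted between −60 and −30 mV, and read near +145 mV. Require reversible shrinkage in acidic bath, then inhibition by 200 µM ClGBI. To test the suspicion, also attempt tails in pilot cells before adding blocker. If cells that pass both tests fail on reversal, leave reversal out of the acceptance rules.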